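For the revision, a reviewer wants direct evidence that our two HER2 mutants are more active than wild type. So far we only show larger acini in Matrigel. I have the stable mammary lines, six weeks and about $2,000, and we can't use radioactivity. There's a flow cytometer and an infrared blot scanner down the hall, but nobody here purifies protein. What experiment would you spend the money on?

I'd spend it on quantitative infrared blots of HER2 autophosphorylation in your stable lines, which is what most reviewers mean by activity.

First check surface HER2 by flow, and sort for matched expression if needed, since overexpression alone activates it. Then take subconfluent vector, wild-type and mutant cells, withdraw serum and growth factors overnight, and lyse unstimulated with protease and phosphatase inhibitors, including 1 mM vanadate.

Load 20 to 30 µg and probe phospho-HER2 (Y1221/1222 or Y1248) and total HER2 in separate channels, using rabbit and mouse primaries. Add phospho and total ERK and AKT. Include cells given 1 µM lapatinib for four hours to show kinase dependence, or 100 nM neratinib if you have a resistant mutant such as L755S. Check linearity with a lysate dilution series, then report phospho/total from four independent experiments.

Allow roughly $1,500 for small antibody vials and the rest for inhibitor and consumables, buying the HER2 pair first. Two weeks of setup and three of replicates leaves one spare.

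If the reviewer explicitly wants catalytic activity, drop the downstream antibodies and add a kinase assay on immunoprecipitated HER2, using cold ATP, poly(Glu,Tyr) and ADP-Glo. It needs no purification, but normalise to recovered HER2 and include vector and inhibitor controls. If monolayers show no difference, blot acini instead, since that is where your phenotype appears.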